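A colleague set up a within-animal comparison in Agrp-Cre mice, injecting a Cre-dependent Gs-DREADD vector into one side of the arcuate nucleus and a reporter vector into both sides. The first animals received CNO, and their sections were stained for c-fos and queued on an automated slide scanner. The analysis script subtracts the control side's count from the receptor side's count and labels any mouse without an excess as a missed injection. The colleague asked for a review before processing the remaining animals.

Most people would begin with c-fos, because it serves so well for Gq-DREADDs. Here it could label correctly injected mice as misses. In AgRP neurons, Gs signalling can phosphorylate CREB and promote feeding for days without a detectable c-fos response. Gq induces c-fos with no detectable rise in phosphorylated CREB (pCREB). Pairing the hemispheres reduces noise, but it cannot help a marker that does not move.

The procedure should be revised as follows.

1. Remove the c-fos exclusion rule. Judge injection placement by immunostaining the receptor's tag, and check for spread across the midline. Native fluorescence may be too weak for this.
2. Run a pilot in freely fed mice early in the light phase, perfusing two hours after 1 mg/kg intraperitoneal CNO. Fasting would raise pCREB on both sides and obscure the contrast.
3. Include identically injected mice given saline. The reporter-only side controls for CNO itself.
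4. Add mice fasted for 20 hours to verify pCREB staining, and CNO-treated Gq-DREADD mice to verify c-fos staining.
5. Stain for pCREB and apply one detection threshold throughout. On each side, calculate 100 × (reporter cells containing pCREB) / (all reporter cells). Subtract the control side to obtain one difference per mouse.
6. Enter the mean and standard deviation of those differences into a paired power calculation, with 80% power and two-sided α = 0.05. Do not borrow a Gq effect size.
7. In the full cohort, accept activation if pCREB is higher on the receptor side and that difference exceeds the one under saline.
8. Report c-fos separately. Call it unchanged only if its confidence interval fits inside a margin chosen beforehand.

The expectation of little c-fos rests on few animals and a narrow range of conditions. Stronger expression or different timing might induce some, so the pilot should examine both markers.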